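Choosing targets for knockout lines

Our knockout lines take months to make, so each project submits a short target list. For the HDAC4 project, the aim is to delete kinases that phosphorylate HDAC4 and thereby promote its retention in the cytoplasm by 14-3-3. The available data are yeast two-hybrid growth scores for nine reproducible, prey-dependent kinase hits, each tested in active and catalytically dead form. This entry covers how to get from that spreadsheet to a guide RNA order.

Choose targets only after testing all nine in mammalian cells.

1. List hits whose dead form supports growth as undetermined. Bridging between bait and prey can conceal real phosphorylation, so cutting them risks omitting your best target.
2. Co-express HDAC4 with active kinase, dead kinase or vector, matching expression to isolate catalysis.
3. Measure phosphostain per total immunoprecipitated HDAC4, and 14-3-3 pull-down per input, because both modification and binding matter.
4. Order guides where active kinase exceeds both controls on both measures, beyond replicate scatter. The knockouts then test physiological relevance.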